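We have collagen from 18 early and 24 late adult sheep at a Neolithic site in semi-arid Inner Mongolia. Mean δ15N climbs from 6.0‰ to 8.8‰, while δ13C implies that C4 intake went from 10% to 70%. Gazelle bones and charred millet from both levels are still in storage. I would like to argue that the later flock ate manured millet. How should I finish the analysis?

Your argument depends on how much of the 2.8‰ survives an allowance for wild forage. Uncultivated C4 herbs can carry higher δ15N than C3 herbs on the same soil, so the raw rise may overstate management.

1. Establish that plant offset on unmanured ground, weighting species by what sheep eat. Until then, use 2.3‰ for your region and explore 1–5‰, with grasses toward the bottom and nitrogen-rich forbs higher.
2. Multiply by the change in C4 fraction, using nitrogen shares if the forages differ in nitrogen content. Here, 2.3 × 0.60 is about 1.4‰.
3. Subtract, leaving about 1.4‰. An offset of 5‰ would erase this, so the species eaten matter greatly. Include the errors in diet and flock means too.
4. Verify the offset, since reports disagree. Regress gazelle δ15N on C4 fraction, whose slope estimates it, and try zero and negative offsets as well.
5. Analyse the millet to see whether it was enriched.

Propose manuring only if the residual stays clearly positive, and weigh aridity, dung-enriched pasture and physiology alongside it. Otherwise, wild grazing is sufficient, though foddering remains possible.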